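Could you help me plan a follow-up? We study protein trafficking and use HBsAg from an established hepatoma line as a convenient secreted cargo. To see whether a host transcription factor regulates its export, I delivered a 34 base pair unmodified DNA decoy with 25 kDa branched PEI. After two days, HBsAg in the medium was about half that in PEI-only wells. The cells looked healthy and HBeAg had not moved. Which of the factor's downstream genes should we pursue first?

Hold off on downstream genes, because the factor may not be involved. Short DNA packaged in branched PEI can roughly halve secreted HBsAg regardless of sequence, while sparing viability and HBeAg. PEI by itself lacks this activity, as do naked DNA and PEI with plasmid.

1. Make a 34 base pair unmodified duplex that lacks the binding site. Complex it at the decoy's dose and PEI-to-DNA mass ratio.
2. Titrate both duplexes together. The background suppression may persist at lower doses.
3. Calculate the decoy's own effect as 1 − T/C, where T is HBsAg with the decoy and C is HBsAg with the control duplex. This assumes the effects multiply, so also show both against untreated cells.
4. Repeat with a non-PEI reagent, verifying entry with a fluorescent duplex, and measure a transcript the factor is known to regulate.

Evidence for this background comes mainly from one cell line, so let your control establish its size. Pursue downstream genes if the decoy outperforms that control with both carriers.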